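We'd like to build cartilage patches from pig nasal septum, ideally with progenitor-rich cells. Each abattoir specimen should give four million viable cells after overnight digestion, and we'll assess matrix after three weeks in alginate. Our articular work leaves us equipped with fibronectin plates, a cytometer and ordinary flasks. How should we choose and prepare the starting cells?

You would be carrying tools for finding rare cells into a different tissue. A tool that detects a nonexclusive trait works only where the surrounding cells mostly lack it, and a new tissue brings new surrounding cells.

Rapid fibronectin adhesion retains roughly 10% of articular cells, yet about half of fresh human septal cells can attach in 20 minutes. If pig septum is similar, you could sacrifice much of your digest for little enrichment. That is only a suspicion, and even the human results are mixed across labs.

Run a pilot on several pigs. Set aside unsorted cells, give the rest 20 minutes on fibronectin, and keep both fractions. Estimate attachment from the cells recovered in the supernatant and washes, and verify it by microscopy. Don't choose by cytometry after expansion, since all three human populations can converge in stem cell markers and grow alike. Attached human cells have also shown no matrix advantage over unsorted ones.

At one passage, compare your three populations for glycosaminoglycan in alginate. Add collagens I and II and bone, fat and cartilage assays, because human findings conflict on collagen and on unattached cells' potency. Unless selection clearly improves matrix, build the patches from unsorted digest.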